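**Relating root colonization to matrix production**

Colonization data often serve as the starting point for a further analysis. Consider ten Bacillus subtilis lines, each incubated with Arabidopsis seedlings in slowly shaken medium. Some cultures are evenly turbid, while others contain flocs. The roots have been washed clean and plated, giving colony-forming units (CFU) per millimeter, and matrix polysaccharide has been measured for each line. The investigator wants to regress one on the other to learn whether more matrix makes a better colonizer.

Check the counts before fitting anything. Floc formers can build thick root biofilms that washing strips away, which could flatten or reverse the slope. Further washing deepens this bias.

Repeat the assay with two slow dips, photographing spare roots before and after. Also place colonized seedlings beside sterile ones in fresh medium, shake gently for 48 hours, then dip the new roots, disperse their bacteria and plate. Fit each measure separately. If they disagree and the photographs show heavy shedding, treat direct counts as minimums and rely more on spread between seedlings.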